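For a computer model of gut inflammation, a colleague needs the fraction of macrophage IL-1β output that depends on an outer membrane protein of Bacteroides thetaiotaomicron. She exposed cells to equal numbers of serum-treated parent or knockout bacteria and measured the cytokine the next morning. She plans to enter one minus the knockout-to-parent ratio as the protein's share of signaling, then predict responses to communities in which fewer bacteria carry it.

Her parameter should describe signaling alone, so consider what enters the ratio. Let P(x) and K(x) be release when macrophages contain x parent or knockout bacteria. Adding N bacteria with ingested fractions p and k yields

apparent share = 1 − K(kN)/P(pN).

The quantity she needs is

share at load x = 1 − K(x)/P(x).

When release rises with load, these agree at the parent's load only if k = p. Greater knockout ingestion, which serum can encourage, shrinks the apparent share, and poorer ingestion inflates it. Every community prediction inherits that error.

She should therefore build both curves from a series of inocula. At each dose, she allows half an hour of engulfment, kills external bacteria with a validated antibiotic treatment, and plates washed, lysed cells anaerobically to obtain x. Sister wells provide later cytokine and survival. She then evaluates the ratio where loads overlap, separately with and without serum treatment, because opsonization can itself weaken signaling.

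Finally, these curves presume that internal bacteria matter. If a confirmed cytochalasin D block leaves both strains' release intact, she should model release against external exposure instead.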